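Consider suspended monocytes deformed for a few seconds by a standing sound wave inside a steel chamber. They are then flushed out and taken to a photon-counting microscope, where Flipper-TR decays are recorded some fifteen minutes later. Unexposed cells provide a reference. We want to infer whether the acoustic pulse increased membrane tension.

These decays arise from a probe whose lifetime reflects lipid packing, which responds to tension. Assuming exponential recovery with time constant T, an initial shift Δ becomes Δ·exp(−d/T) after delay d. With T of minutes, little reaches the microscope. Paraformaldehyde can preserve an unknown fraction f, giving f·Δ·exp(−d/T), where d now ends at fixation. Therefore stain alive, fix immediately after the pulse, and subtract identically fixed unexposed cells. Retention is sparsely tested, so confirm that f is positive: cells fixed likewise while osmotically swollen must read above fixed isotonic cells.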